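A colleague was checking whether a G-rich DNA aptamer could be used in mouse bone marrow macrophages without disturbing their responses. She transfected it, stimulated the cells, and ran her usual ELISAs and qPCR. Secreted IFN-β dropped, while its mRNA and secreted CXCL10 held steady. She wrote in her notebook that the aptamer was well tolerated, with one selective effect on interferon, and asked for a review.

Recording "well tolerated" could pass off badly stressed cells as healthy. In human monocytes, CXCL10 can escape a translational shutdown that silences interferon. Whether mouse macrophages behave likewise needs testing.

She should measure viability and run polysome profiles about eight hours after transfection, against a control with thymines replacing the terminal guanines. Polysome loss indicates global shutdown. She should then quantify both transcripts in each fraction by RT-qPCR, normalized to equal spiked foreign RNA. If Ifnb1 shifts lighter while Cxcl10 shifts heavier, her reassuring cytokine is escaping the shutdown.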